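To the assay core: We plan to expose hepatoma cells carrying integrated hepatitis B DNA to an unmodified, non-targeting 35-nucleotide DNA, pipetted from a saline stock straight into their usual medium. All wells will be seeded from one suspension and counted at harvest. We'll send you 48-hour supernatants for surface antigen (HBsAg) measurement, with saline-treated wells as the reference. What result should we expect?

Unequal cell numbers are the common worry with secreted markers, but your seeding and counts cover that. You are comparing a material with its absence, so any effect of simply loading cells with it would appear as activity. That matters when DNA of this length is packaged in branched polyethylenimine. The resulting complex can cut secreted HBsAg by half without targeting anything or harming the cells, and such experiments need a length-matched non-targeting complex as their baseline.

That suppression requires the polymer and short DNA together, however. Your DNA goes in without a carrier, so no such complex forms, and the naked oligonucleotide lacks this activity.

Expect HBsAg close to the saline value, within normal assay scatter. Keep your reference wells as planned, and send the supernatants with the cell counts.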